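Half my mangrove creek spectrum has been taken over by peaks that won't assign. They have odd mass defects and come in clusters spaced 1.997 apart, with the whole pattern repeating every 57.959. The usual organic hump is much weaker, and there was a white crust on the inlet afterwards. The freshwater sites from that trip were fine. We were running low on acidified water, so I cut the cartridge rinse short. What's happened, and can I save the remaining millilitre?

That's salt carryover from the shortened rinse, and the sample is very likely recoverable. The 57.959 repeat is sodium chloride, and the 1.997 spacing comes from the two chlorine isotopes. Salt suppresses the organic signal and leaves the crust, while your freshwater sites had little to wash out.

Stop injecting it and repeat the extraction, keeping 100 µL in reserve. Assuming it's a methanol extract from PPL, dilute the rest to about 50 mL with 0.01 M HCl, so the methanol is below 2% and the organics will bind again. Load it slowly onto a fresh 100 mg cartridge conditioned with methanol and acidified water. Rinse with about 10 mL of acidified water, including the cartridge walls, dry under nitrogen, and elute with 1 mL methanol. About 0.83 mL of concentrated HCl per litre of ultrapure water will replenish your rinse supply.

Have the inlet cleaned and confirm a clean blank before rerunning. You'll lose some polar material, so put a freshwater extract and a blank through the same procedure to gauge the bias.

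If clusters persist, use LC with the early salt fraction diverted to waste, though those data won't compare directly with infusion. Simply deleting the salt peaks won't restore the suppressed signal. Check any other saline extracts from that batch before they go on the instrument.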